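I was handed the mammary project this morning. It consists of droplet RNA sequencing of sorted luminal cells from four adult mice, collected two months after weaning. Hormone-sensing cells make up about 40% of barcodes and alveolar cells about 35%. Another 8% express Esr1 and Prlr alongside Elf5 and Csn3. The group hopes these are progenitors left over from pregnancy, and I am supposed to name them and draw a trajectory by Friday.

Before naming anything, I need to see whether mixing the two parent profiles reproduces this cluster. Luminal neighbors share tight junctions that can survive both digestion and sorting, taking estimated doublet rates to about 30%. The loading chart counts only chance encounters, so it cannot reassure me. Neither can a shortage of luminal-stromal pairs. A trajectory would simply place attached pairs between their parents, just where we hope to find progenitors.

I will cluster each mouse separately, before integration, and score cell cycle first. Dividing cells can also have high counts and mixed markers, so a cluster distinguished by genes such as Mki67 stays.

Then I have four checks.

1. I will average normalized expression within each parent, average those two profiles, and correlate the result with the suspect's mean. I am looking for at least 0.99, and a better match than either parent gives alone.
2. I will see whether its UMI and gene counts exceed those of both parents.
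3. I will check that it lacks markers separating it from both.
4. I will see whether DoubletFinder calls concentrate there, using a 20% expected rate, pN = 0.25, and pK swept per sample.

If all four hold, I will remove it and report putative doublets. Singlet-level counts or markers of its own would mean keeping it.

The implied overall rate is the mixed fraction divided by twice the product of the parent fractions: 0.08 / (2 × 0.40 × 0.35), or about 29%. That is plausible, although the formula assumes random pairing and overshoots with preferential attachment or a large mixed cluster. An extreme value would send me to check digestion, ambient RNA, and whether real cells are mixed in.

Next I will merge the cleaned samples and repeat at 10% to catch rarer doublet clusters. I will also check recurrence across dissociation protocols and agreement with lineage tracing, which supports separately maintained adult lineages.

These cutoffs are working choices, and rare intermediates could still exist. To claim one, I would need staining that shows both programs inside individual cells.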